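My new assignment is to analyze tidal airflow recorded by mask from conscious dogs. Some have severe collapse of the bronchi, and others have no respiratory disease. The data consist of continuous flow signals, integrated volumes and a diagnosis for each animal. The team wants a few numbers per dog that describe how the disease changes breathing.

A quick score of flow-volume scooping could make badly affected dogs look healthy. They can expel most of a breath early, then spend roughly three quarters of expiration moving very little air. A volume axis squeezes all that time into the tip of the loop.

So I need flow-time and volume-time plots. I'll pick five to ten regular breaths, verify zero flow, and measure expiratory time, Te, up to the next sustained inspiration. Stopping at a noisy zero crossing would cut off the very part I want.

My first number is the time from the post-peak fall below 25% of peak flow to the end of expiration, divided by Te. My second is 100 × ∫V(t)dt / (tidal volume × Te), where V(t) is the volume yet to be exhaled. Early emptying raises the first and lowers the second.

I'll report each dog's medians after checking that the tail repeats and isn't a leak or a rest. I can't assume these numbers detect mild disease, and normal values won't exclude collapse.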